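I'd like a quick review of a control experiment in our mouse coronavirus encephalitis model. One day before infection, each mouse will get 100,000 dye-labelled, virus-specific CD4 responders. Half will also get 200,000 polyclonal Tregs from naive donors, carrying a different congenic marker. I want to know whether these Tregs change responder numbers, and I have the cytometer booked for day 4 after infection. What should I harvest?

Most people would take the draining nodes on the booked day and compare responder counts, and that is the right plan here.

A lone node harvest misleads in this model when the Tregs recognize the same epitope as the responders. Those Tregs push node counts up on day 3, down on day 4 and up on day 5, while keeping spleen and brain counts low, so they call for several tissues on successive days. Yours are polyclonal, at two per responder. At that ratio they leave responder numbers unchanged, and one node harvest gives the same answer as a series of counts.

Collect the same draining nodes from every mouse and add a known number of counting beads to each sample. Gate live CD4 responders by their congenic marker, keeping the transferred Tregs out. Multiply responder events by beads added over beads acquired, and correct for the fraction of the sample stained. Keep your day 4 booking and compare those totals between the two groups.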